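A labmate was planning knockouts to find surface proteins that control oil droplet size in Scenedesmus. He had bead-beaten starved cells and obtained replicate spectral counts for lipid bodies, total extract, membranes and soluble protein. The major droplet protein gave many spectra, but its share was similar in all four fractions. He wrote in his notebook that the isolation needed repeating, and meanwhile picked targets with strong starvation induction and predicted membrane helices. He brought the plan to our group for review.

An authentic coat protein can be abundant in a usable lipid body fraction without being enriched over any control. Enrichment compares shares of samples. After harsh breakage, contaminants may shrink the protein's share of the floated material, while shed coat or leftover droplets may enlarge its share elsewhere. Those explanations are untested, but the flat ratio is insufficient reason to start again, and it should not become a cutoff either.

His replacement criteria could waste months of knockout work. Starvation induces many genes whose products never reach droplets, and true droplet proteins can lack hydrophobic anchors. We recommended the following revision.

1. Stain the preparation for intact droplets. If they are present and the major droplet protein is abundant, use the existing data.
2. Keep identifications supported by two or more peptides and seen in every lipid body replicate.
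3. Calculate count divided by length for each protein, divide by the sum of those values in that sample, and average across replicates.
4. Divide this lipid body abundance by the corresponding value in each control, noting where the protein is absent.
5. Accept any protein in the most abundant 10%, whatever its ratios. Also accept those with exclusive detection, more than tenfold enrichment over any control, more than fivefold induction, or homology suggesting a lipid function.
6. Put obvious contaminants aside, sort by abundance, and take most candidates from the top until capacity runs out. At similar abundance, prefer enrichment over all three controls. Reserve a few places for abundant, unenriched proteins, particularly those resembling coat proteins.
7. Compare tagged versions with a neutral lipid stain before committing to knockouts.

He should expect most fusions not to colocalize, although failure in a foreign host could reflect missing partners. The ranking has only narrow, retrospective support, so his own images should guide any adjustment of the thresholds.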